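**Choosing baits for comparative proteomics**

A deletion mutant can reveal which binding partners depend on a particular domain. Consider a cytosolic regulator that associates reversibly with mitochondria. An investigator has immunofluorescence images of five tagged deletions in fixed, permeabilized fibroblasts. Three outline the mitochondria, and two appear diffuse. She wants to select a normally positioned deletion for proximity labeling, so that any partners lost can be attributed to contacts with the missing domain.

First measure each bait's mitochondrial share in living cells, using fluorescent fusions near endogenous levels. After background subtraction, divide summed fluorescence within an independently marked mitochondrial mask by the whole-cell sum. Choose a deletion that matches wild type.

A bait that has lost most targeting will lose neighbors simply by being elsewhere. Yet extraction of its soluble pool can make it look normal, however diffuse other deletions appear. Conversely, processing can displace a perfectly suitable bait. Evidence varies between laboratories, so compare all five before and after processing.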